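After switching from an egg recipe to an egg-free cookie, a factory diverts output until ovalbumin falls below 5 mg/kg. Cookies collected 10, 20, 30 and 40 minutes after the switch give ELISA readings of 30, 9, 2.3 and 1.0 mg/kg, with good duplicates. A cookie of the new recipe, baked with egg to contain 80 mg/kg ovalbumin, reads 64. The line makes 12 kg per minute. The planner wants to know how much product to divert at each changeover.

Diverted mass is 12t kg, where t is the time in minutes at which true content c drops below 5. The assay reports y = R(c)c, with R the recovery. Thus the cutoff reading is 5R(5), and recovery at the limit determines t.

Substituting the available 80% gives a cutoff of 4.0, so 30 minutes and 360 kg appear sufficient. But baked egg recovery can shrink to about 40% at a few mg/kg without spoiling duplicate agreement. The line then seems to clear faster than it does. The cutoff would be 2.0, the 30-minute cookies would fail, and the first passing sample would imply 480 kg.

That 40% rests on limited evidence, so R(5) must be measured. Add diluted egg premix to dough to give 0, 2.5, 5, 10 and 25 mg/kg of baked cookie. Assay replicate extracts with the timed samples, and convert low readings by interpolating between neighbouring references. Choose t as the first sampling time from which readings stay below an independently baked 5 mg/kg reference by more than the uncertainty. Until then, hold the later output too.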